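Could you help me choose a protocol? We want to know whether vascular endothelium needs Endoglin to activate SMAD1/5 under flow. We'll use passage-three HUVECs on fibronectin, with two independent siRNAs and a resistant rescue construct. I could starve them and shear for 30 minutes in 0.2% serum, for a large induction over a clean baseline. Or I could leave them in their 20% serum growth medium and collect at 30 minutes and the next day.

Off-target silencing is the usual objection to such work, but your two siRNAs and rescue cover it. What concerns me is that the first protocol gets its clean baseline by removing the material that your protein helps to collect. When an input is scarce, anything that improves its capture can control the output, even if the system manages without it at normal supply.

Endoglin helps deliver BMP9 and BMP10 to the receptor ALK1, and serum is your source of both. ALK1 responds half-maximally near 50 pg/mL BMP9. A 0.2% medium supplies only about 1–30 pg/mL, against 100–3,000 at 20%. This is probably why knockdown blunts the 30-minute response in low serum and has no detectable effect in high serum. You would report a requirement that cells bathed in blood may not have. You would also miss something that the arithmetic can't predict: after 24 hours in 20% serum, knockdown raises pSMAD1/5. That much is known from culture, though unconfirmed in vessels.

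Take the second protocol. Keep confluent cells, static controls included, in M199 with 20% fetal calf serum, growth supplement and heparin. Shear at 1 and 30 dyn/cm², and lyse separate slides at 30 minutes and 24 hours. Before the long high-shear runs, ramp through 2.5 dyn/cm² for an hour, then 5, 10 and 20 for 30 minutes each. Keep a few starved slides as a ligand-limited comparison. Compare knockdown with control within each condition, and claim a requirement only if the defect persists in full medium.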